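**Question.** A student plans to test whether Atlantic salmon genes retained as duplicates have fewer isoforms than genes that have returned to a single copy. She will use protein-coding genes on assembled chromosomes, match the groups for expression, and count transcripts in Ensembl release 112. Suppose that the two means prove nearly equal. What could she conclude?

**Model answer.** She is inferring similarity from values that an automated system may record only up to a limit. Any such limit erases differences above it, so unlike groups can have similar averages.

This annotation stops at ten transcripts per gene, probably because of a technical cap. If single-copy genes more often exceed ten, their mean is likely to be depressed more, and she could wrongly reject her hypothesis. So far, she can conclude only that the listed counts average about the same.

She should confirm the ceiling in the unfiltered annotation and treat genes there as having ten or more transcripts. She should report their proportion in each group, and recalculate both means without them, as descriptions of the remaining genes only. An expression-stratified permutation Wilcoxon test should be run both without them and with them tied in the top category. Agreement would support a conclusion about annotated counts, while leaving differences beyond ten unknown. Disagreement must be reported as dependence on uncertain counts.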